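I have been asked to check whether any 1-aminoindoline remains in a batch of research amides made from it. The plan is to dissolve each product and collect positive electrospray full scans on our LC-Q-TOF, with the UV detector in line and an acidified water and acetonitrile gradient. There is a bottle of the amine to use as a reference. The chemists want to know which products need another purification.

My calculated [M+H]⁺ is 135.0917, but this is a free N-aminoindoline. Its methylated relative, indapamide impurity C, can show up mostly two hydrogens light, leaving little protonated molecule to find. That is established only for impurity C on a Q-TOF with water, acetonitrile and 0.1% formic acid, but another trace is free and could stop me passing a dirty product. Subtracting 2.01565 gives me 133.0760.

I'll dissolve the reference just before injection, scan at low collision energy, and lay both traces, each ±0.003 Da, over the UV. Protonated 1-aminoindole would also give 133.0760, so sample peaks must match the reference's retention time.

If the lighter ion is missing or elutes away from the main UV peak, I'll measure 135.0917. If it is the only ion, I'll use it after NMR shows that our bottle hasn't oxidised. If both track the UV peak, I'll try 133.0760 first and screen the batch with whichever gives better repeatable signal-to-noise in a spiked product.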